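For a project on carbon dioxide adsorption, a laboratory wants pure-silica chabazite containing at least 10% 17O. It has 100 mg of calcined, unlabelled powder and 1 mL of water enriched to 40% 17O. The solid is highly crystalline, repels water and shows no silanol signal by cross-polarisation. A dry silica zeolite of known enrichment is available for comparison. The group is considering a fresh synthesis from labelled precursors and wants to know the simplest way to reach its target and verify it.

The oxygen isotope content of a silica zeolite moves towards that of any liquid water it sits in, even at room temperature. Hydrophobicity and undetectable silanols do not prevent this, because a little water can enter and break and re-form Si–O–Si bonds without filling the pores. A new synthesis is probably unnecessary.

Suppose a fraction f of framework oxygen is replaced. The remainder keeps its original isotope fraction x0, while the replaced part takes on the water's value, xw. Then x = (1 − f)x0 + f·xw, which rearranges to f = (x − x0)/(xw − x0). This assumes excess water, which holds here, with about 55 mmol of water oxygen against 3.3 mmol in the solid.

Natural 17O abundance is negligible, so the target requires f of about 0.10/0.40 = 0.25. A week of stirring can exchange approaching half the oxygen in CHA, giving somewhat under 20% enrichment. Shaking causes less damage, but expect only about half as much exchange, which makes the target marginal. These guides rest on few preparations, and doubling the time need not double the uptake.

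Try a small portion first, agitating it for seven days and drying it at 80 °C. Drying is essential because enriched liquid swamps the spectrum. With a short flip angle and identical, fully relaxed acquisition, the 17O MAS intensity I is proportional to mass m times enrichment. Hence x = xs(I/m)/(Is/ms), where s denotes the standard. Allow several percentage points of uncertainty.

Confirm Si–O–Si labelling with triple-quantum MAS, which excludes mobile water. Check damage by 29Si NMR and diffraction, remembering that neither measures exchange. Then treat the rest in the same way.

Finally, the same balance applies in reverse. With ordinary water, xw is nearly zero, so about 1 − f of the signal remains and 1/(1 − f)² times the scans are needed. Keep the product dry.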